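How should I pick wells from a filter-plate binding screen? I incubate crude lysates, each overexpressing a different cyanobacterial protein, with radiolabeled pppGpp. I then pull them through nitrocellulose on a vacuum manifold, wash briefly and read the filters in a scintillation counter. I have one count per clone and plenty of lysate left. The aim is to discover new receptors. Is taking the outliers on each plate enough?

Each count sums probe held by the overexpressed protein and by host proteins, including GTPases. Clones overexpressing GTP binders can also broaden the distribution, leaving a selective receptor looking ordinary.

Run every lysate again with 100 µM unlabeled GTP to compete at those shared sites. Calculate Z = (count − plate mean)/plate standard deviation within each condition, excluding controls, and pursue anything exceeding 2.5 in either. The original run preserves targets that bind both nucleotides.

The benefit on filter plates is inferred, so first check that GTP lowers background while sparing a known selective binder.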